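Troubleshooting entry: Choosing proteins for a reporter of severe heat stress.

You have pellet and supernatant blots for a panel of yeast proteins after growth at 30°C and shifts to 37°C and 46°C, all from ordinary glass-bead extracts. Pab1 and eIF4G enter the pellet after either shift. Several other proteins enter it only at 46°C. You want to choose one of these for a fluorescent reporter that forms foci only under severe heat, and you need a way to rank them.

Confirm that each candidate stays diffuse at 37°C before ranking anything. Sorting by native enrichment can favor proteins that form foci at both temperatures but escape from the mild-heat ones during extraction. Such a reporter would signal at the wrong temperature. Retention of Pab1 and eIF4G does not exclude this.

1. Count each candidate's foci at all three temperatures.
2. Halve each culture when treatment ends. Harvest one portion directly, and crosslink the other with 1% formaldehyde for 1 hour in ice water. Quench with 0.1 M glycine and wash.
3. Lyse both, clear at 2,000 × g, and pellet at 10,000 × g, spinning for 10 minutes at 4°C each time.
4. Heat in sample buffer for 20 minutes at 95°C, blot, and compare pellet-to-supernatant ratios with similarly treated 30°C cells.

Drop candidates with induced foci or enrichment at 37°C, then rank the rest by their 46°C response. Evidence for recovery by fixation is slim, so give weight to the images and verify that Pyk1 remains soluble.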